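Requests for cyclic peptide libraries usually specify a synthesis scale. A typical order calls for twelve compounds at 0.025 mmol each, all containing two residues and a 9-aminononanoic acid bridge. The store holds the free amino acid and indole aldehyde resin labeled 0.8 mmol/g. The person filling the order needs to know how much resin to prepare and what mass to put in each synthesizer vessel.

The label counts aldehyde sites, whereas vessel charges depend on how many acquire a linker. The key choice is to dehydrate with molecular sieves. Trimethyl orthoformate looks better suited to acid, but can leave you needing about three times as much resin. Support for that figure is limited, so compare small batches before scaling up.

These quantities treat 150 mg of resin.

1. Completely dissolve 20 equivalents of amino acid in 7.5 mL glacial acetic acid. THF and dichloromethane dissolve it poorly, and the excess allows reaction despite protonation.
2. Combine with the resin, 5 mL anhydrous methanol and 5 g of 3 Å sieve beads. Beads capture water and separate easily.
3. Shake horizontally in a 50 mL polypropylene tube for 18 hours at 37 °C to form the imine.
4. Decant the suspension, leaving the sieves behind. Rinse them repeatedly with the same supernatant to retrieve trapped resin.
5. Reduce the imine by adding 30 equivalents of NaBH3CN in 2.5 mL anhydrous methanol and stirring for 18 hours at room temperature. Vent in a fume hood because hydrogen evolves and HCN may form. Handle liquids as cyanide waste.
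6. Wash with methanol until dust-free and dry to constant weight, since extra mass depresses the assay.
7. Swell in DMF and protect the amine with Fmoc-OSu (3 equivalents) and DIPEA (9) for 2 hours. Wash with DMF, methanol and ample dichloromethane.
8. Block the carboxyl with trityl chloride (2 equivalents) and DIPEA (10) in dichloromethane for 18 hours. Wash and dry.
9. Treat a weighed sample with piperidine and read at 301 nm in a 1 cm cell. Loading (mmol/g) is A × mL × dilution / (7.8 × mg).
10. Divide 0.025 mmol by that batch's loading to obtain grams per vessel. Multiply by twelve for the order.
11. Before cyclization, free the carboxyl with acetic acid/methanol/triisopropylsilane (80:15:5) for 1 hour. Check closure separately, because loading cannot guarantee it. Linkers beyond C6 generally close acceptably, whereas C4 closes poorly and shorter ones should be expected to fail.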